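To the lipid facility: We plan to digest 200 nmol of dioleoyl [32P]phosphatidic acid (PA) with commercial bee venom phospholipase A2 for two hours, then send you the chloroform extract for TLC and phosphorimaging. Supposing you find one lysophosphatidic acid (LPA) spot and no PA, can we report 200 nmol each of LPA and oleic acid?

Reply: Your arithmetic assumes that the preparation makes only what you intend. Products remain in the reaction mixture, however, and can become something else. In PCR, for instance, finished long and short strands can pair into hybrids that pass for new transcripts.

Your extra species would instead go unseen, inflating the yield. Bee venom enzyme can convert some LPA to monoolein, probably through contaminating phosphatase. The label leaves in the water, so one spot proves neither yield nor composition.

Please send the input, both phases and a no-enzyme control. We will separate aqueous phosphate from LPA before counting it, and stain a neutral-lipid plate for monoolein. Report the LPA recovered as its counts divided by the PA's decay-corrected specific activity.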